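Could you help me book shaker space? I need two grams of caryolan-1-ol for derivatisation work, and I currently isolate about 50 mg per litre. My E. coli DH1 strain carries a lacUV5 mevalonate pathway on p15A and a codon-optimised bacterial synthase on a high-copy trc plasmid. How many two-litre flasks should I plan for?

At 500 mL each, you would need eighty, but revisit the strain before booking. High-copy trc can leave too little synthase to consume the precursor. Reclone the synthase under T7, move into DH1(DE3), and keep your moderate upstream plasmid. Run a small 72-hour pilot beside trc in that same host. A tripling would bring you to about twenty-seven flasks, but the evidence is limited and some enzymes gain little. Book from your measured recovery: flask count equals 2,000 mg divided by the milligrams isolated per flask.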